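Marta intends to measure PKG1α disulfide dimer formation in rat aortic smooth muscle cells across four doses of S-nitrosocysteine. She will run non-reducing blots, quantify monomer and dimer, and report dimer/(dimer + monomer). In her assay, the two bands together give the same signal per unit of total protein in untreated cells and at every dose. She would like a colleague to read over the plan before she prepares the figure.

The thing to ask of any such ratio is whether both forms are detected equally. It goes wrong when the reduced band fades and the oxidized form fails to make up the difference. That happens to PTEN in these same cells after S-nitrosocysteine, with at least one monoclonal antibody. There the summed bands fall below the signal recovered with DTT, the ratio underestimates oxidation, and loss of the reduced band is the measure to report.

Marta's sum stays constant against an independent loading measure. Whatever signal leaves the monomer turns up in the dimer, so her denominator continues to represent the whole pool. This fits the fact that PKG1α disulfide dimers are visible in these cells. Sharing a cell type and an oxidant with the PTEN case is no reason to change her analysis.

She should subtract background, keep both bands within the detector's linear range and calculate dimer/(dimer + monomer) for each lane. The plan is sound, and she can go ahead with the ratio as written.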